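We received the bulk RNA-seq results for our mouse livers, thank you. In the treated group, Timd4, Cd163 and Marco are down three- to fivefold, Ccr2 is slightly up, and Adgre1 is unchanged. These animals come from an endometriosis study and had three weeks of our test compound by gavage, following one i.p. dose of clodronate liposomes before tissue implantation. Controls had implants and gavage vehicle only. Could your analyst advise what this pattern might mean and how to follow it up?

The likeliest explanation is that clodronate depleted the resident Kupffer cells and monocyte-derived macrophages replaced them. Intraperitoneal liposomes readily reach the liver. Replacement cells express F4/80 early but are slow to acquire Timd4, Cd163 and Marco, which fits the unchanged Adgre1 and slightly raised Ccr2. Because only the treated group received clodronate, these data cannot separate its effect from your compound's, and no statistical adjustment will fix that.

The compound could also contribute, by injuring the liver or altering macrophage state. In the existing data, check Clec4f and Vsig4, which recover earlier than Timd4, along with Ly6c2, Spp1, Saa1 and Col1a1 for recruitment, inflammation and fibrosis. If you have stored material, measure serum ALT, examine H&E sections, and co-stain for CLEC4F and TIM4. Plentiful CLEC4F-positive, TIM4-negative cells in otherwise healthy liver would support replacement, although they would not prove its cause.

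The decisive follow-up is four implanted groups on the same schedule, receiving clodronate or PBS liposomes, each with compound or vehicle. Five or six mice per group, assessed by qPCR and staining, is a reasonable start. If resources are tight, prioritise clodronate plus vehicle against clodronate plus compound.

The same confounding applies to your lesion results, since macrophage depletion can itself alter lesion growth, so hold off attributing any benefit to the compound.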